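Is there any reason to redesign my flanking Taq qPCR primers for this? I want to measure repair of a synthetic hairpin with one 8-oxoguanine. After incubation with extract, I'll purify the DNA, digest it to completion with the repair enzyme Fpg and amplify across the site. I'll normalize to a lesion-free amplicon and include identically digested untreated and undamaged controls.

Your signal comes from strands that Taq can copy all the way between the primer sites. Intact 8-oxoguanine lets it through, so in an undigested hairpin, unrepaired DNA looks repaired. Similar leakage is why thymine glycol hairpins benefit from a primer ending just past the lesion.

Your complete Fpg digestion removes that route by cutting strands that still carry 8-oxoguanine. Ordinary primers suffice for fully cleaved hairpins, because Taq cannot cross the break. Keep your primers, and scale the normalized signal between the untreated control as zero and the undamaged control as full repair.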